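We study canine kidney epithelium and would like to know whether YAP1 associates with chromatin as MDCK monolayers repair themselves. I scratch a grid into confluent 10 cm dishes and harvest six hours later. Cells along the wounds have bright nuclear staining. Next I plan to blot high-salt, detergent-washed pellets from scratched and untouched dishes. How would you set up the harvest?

Crosslink the intact monolayers with DSP before harvesting. Your washes could otherwise strip YAP1 and erase the wound response, even with perfect histone recovery. For nuclear entry alone, routine fractionation confirmed by staining would suffice.

Cover rinsed cells with 6 mL PBS containing freshly diluted 1 mM DSP for 30 minutes at room temperature. Quench using 180 µL of 1 M Tris pH 8.0 for 15 minutes, then rinse three times. Scrape into 400 µL of reductant-free detergent lysis buffer with 6 M guanidine hydrochloride, protease inhibitors and RNase. Spin cold at 15,000 × g for 10 minutes, rinse five times in PBS and repellet. Sonicate in LDS buffer with DTT, then heat for 10 minutes at 70°C.

Compare equal cell equivalents, looking for retained H3 and little actin. Confirm chromatin association by digesting an unreduced pellet with micrococcal nuclease and blotting for released YAP1.

Experience comes mostly from qualitative human-cell blots and varies among labs, so check your dog cells with and without DSP against immunofluorescence.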